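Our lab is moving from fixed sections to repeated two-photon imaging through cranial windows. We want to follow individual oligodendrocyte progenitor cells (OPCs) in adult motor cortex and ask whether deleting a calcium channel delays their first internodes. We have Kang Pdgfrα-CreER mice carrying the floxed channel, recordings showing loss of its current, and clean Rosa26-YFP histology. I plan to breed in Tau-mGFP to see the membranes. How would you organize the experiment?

Build the imaging colony on Rivers Pdgfrα-CreERT2. Your YFP histology validates Kang only with that reporter. With Tau-mGFP, Kang can fill the cortex with fluorescence that obscures single OPCs and new oligodendrocytes. That label is in the tissue, so two-photon optics will not remove it, and it can appear after just one tamoxifen dose. Support for this warning is limited, and recombination in neurons is only a possible explanation.

First, trace the provenance of your breeders, as the two drivers have almost the same name. Rivers is the weaker one, reaching roughly half of OPCs at other loci.

Second, before implanting windows, collect fixed brains 7 and 30 days after induction. Include mice given vehicle and mice without Cre. Stain for GFP and PDGFRα, and insist on distinct lineage cells. Then check that native fluorescence is bright enough for live imaging.

Third, allow for green OPCs as well as their descendants. Cells bearing internodes are myelinating. Use endpoint staining to divide the rest into PDGFRα-positive OPCs and PDGFRα-negative premyelinating cells. Compare timing only if equal proportions of OPCs are labeled in both genotypes.

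Fourth, assess deletion by recording, since a green cell may retain its channel. Divide the average current loss under Rivers by that under Kang, and multiply by the fraction deleted under Kang. This approximates the fraction deleted in your imaging mice and indicates how much a delay could be diluted.

Finally, run a parallel Kang cohort with no Tau-mGFP, especially if the movies show no difference. Starting on day 7, provide EdU at 0.2 mg/mL in the water for about 24 days. Once you have confirmed that almost every OPC is labeled, compare the density of cells positive for both EdU and CC1. This tests oligodendrocyte production under fuller deletion. Take OPC density and survival measurements from Kang mice as well.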